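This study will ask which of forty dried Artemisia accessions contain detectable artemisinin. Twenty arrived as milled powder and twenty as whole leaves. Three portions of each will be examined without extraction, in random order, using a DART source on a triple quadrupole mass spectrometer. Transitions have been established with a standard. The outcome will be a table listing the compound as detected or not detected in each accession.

A quick run of bare samples could credit one accession with another's artemisinin. Powder blows into the inlet, and leaves held in forceps can also char and drop fragments there. Randomizing the order only scatters the resulting false positives.

1. Both forms will be enclosed in porous paper, so that vapour escapes and solids stay behind. A gloved operator will fold 7 cm cellulose filter discs twice into cones and load each tip with 20 mg of powder or 10 mg of leaf.
2. Cones will be clamped shut against a height stop, with tips on the gas axis in a 3 cm gap and the holder outside the stream.
3. Acquisitions will last 30 seconds in positive mode with helium at 3 L/min. Gas and grid settings will start at 200 °C and 350 V for powder, and 350 °C and 50 V for leaf.
4. Because experience is limited to one instrument, we will adjust height and temperature until triplicates of a weak positive consistently exceed a signal-to-noise ratio of 3.
5. Empty cones will be run at each setting and after strong samples. Detections will require clean blanks, and non-detections will not exclude traces.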